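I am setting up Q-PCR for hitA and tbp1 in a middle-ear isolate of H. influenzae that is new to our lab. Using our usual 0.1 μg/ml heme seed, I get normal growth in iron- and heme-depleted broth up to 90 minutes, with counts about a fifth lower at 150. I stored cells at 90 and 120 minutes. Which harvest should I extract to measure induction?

Most people would extract the 90-minute cells, since those were collected before any loss. However, a sensitive strain's RNA can be too variable for Q-PCR even at peak counts, probably because its heme reserves are already low. If your dip repeats, distrust both harvests and fix the seed first.

Grow two-hour seeds at 37°C in brain heart infusion with 10 μg/ml NAD and 0.1, 0.5 or 2 μg/ml heme. Expect a sensitive isolate to need about 2. Wash once, then inoculate about 2 × 10⁷ CFU/ml into broth with NAD, 150 μM deferoxamine and no added heme. Plate half-hourly to 180 minutes.

Compare total RNA and target yields across independent cultures at 90 as well as 120 minutes. Nobody has pinned down when the RNA fails, so counts cannot replace this check. Also confirm, relative to gyrA, that hitA, tbp1 and hxuC rise severalfold and drop after iron and heme are restored, while ompP2 holds steady. Collect fresh samples using the lowest seed concentration that maintains viability and passes both checks.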